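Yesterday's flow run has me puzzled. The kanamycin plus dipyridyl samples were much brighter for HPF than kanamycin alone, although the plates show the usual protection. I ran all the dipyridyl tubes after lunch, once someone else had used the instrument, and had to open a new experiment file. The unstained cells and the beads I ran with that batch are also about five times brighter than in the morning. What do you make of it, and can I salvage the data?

The afternoon samples were almost certainly acquired at a higher detector voltage or gain, probably because the new file loaded defaults or the previous user's settings. Dipyridyl cannot have brightened the beads, so their fivefold shift, matched by the unstained cells, points to the instrument. Your plate counts stand.

You can confirm this in minutes by comparing the metadata in one morning and one afternoon FCS file. Look at the voltage or gain for the HPF channel, and also the threshold, compensation and whether you plotted area or height. If everything matches, ask the facility about laser or fluidics changes and check its QC log.

The data are probably salvageable. For each batch, gate equivalent cell populations, take the median fluorescence on a linear scale, subtract the matching unstained median and divide by that batch's bead median. This assumes the same bead lot and that both beads and cells are within the detector's linear range. If you used multi-peak beads, check that all the on-scale peaks shifted by the same factor. Samples piled up at the top of the scale cannot be recovered, and changed scatter settings may mean redrawing gates.

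As a rough guide, a raw increase of about fivefold means dipyridyl made little difference, while a substantially smaller increase means it actually lowered the signal. Treat the corrected result as provisional, because all the dipyridyl tubes were in one batch, and any extra time spent in dye over lunch could also have changed their fluorescence. Beads will not correct for that.

For the repeat, save the morning settings as a template and run all conditions interleaved in one session, with equal staining times and beads at the start and end. Include untreated and dipyridyl-only cells, plus an unstained tube for each treatment, since antibiotics can alter autofluorescence. If you have to leave the instrument, rerun the beads and a reference sample before continuing.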